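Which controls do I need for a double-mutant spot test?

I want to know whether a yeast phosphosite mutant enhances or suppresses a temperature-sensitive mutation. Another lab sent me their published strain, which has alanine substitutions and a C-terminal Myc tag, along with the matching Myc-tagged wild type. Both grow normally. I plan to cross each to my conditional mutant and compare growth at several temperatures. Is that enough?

Best answer: Such strains are usually built for blots, so their crosses measure substitutions and tag together. That can reverse the answer: tagged net1-6cdk reportedly worsens mitotic exit mutants that the untagged allele suppresses. Your tagged wild type cannot reveal effects requiring both changes.

Before crossing, amplify the substitutions without the tag, transfer them scarlessly to the native locus, and sequence the whole gene through its stop codon. Cross that strain. The evidence concerns one allele and is partly unpublished, so check yours by comparing mutant and wild type, each tagged and untagged.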